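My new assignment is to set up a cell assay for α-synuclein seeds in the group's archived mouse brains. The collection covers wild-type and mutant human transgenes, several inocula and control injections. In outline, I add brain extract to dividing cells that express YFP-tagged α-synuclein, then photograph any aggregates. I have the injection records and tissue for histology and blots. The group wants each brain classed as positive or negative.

The decision that matters most is which reporter to use. Simply matching the seed's sequence is tempting, but it can make an aggregate-rich brain look empty. A reporter probably has to adopt the fold and also aggregate quickly enough to survive daily cell division. Long incubations in the records could hint at slow strains, though low titer would cause those too.

First, I will sort the samples by inoculum and host. For E46K fibrils in E46K mice, I will use full-length E46K,A53T α-synuclein–YFP, pairing the matching mutation with one that accelerates aggregation. It is also my choice for E46K fibrils in hosts expressing wild-type human protein. Multiple system atrophy seeds need wild-type or A53T reporters, because E46K blocks them, and those two also suit wild-type fibrils in E46K hosts. Anything uncharacterized gets a panel that includes the matching variant with and without A53T.

Second, I will validate on brain independently shown to hold aggregates. Recombinant fibrils can make a reporter look more capable than it is with tissue.

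Third, I will image at about four days and divide summed aggregate fluorescence by the number of cells. Each reporter needs its own control-inoculated brain baseline, as these vary severalfold. I will keep the one that distinguishes positives most clearly.

Fourth, I will compare negatives with phosphorylated α-synuclein staining and insoluble total α-synuclein blots. If either shows aggregates, the reporter is suspect. Seeding without symptoms or stained inclusions can still be real.

Fifth, I will rule out carryover in positives by multiplying injected mass by the fraction of brain per well and dividing by well volume. The answer should be well below the limit I find by titrating fibrils.

The evidence for all this is slim, and the kinetic account has not been tested directly. I cannot assume that A53T will rescue other mutations, so my pilot has the final say.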